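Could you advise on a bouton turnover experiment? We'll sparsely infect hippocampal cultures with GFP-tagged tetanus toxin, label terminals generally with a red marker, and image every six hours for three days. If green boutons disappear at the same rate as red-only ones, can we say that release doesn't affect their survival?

You're treating everything below a detection limit as untreated, and such limits systematically miss the least obvious positives. Sequencing has a similar trap, where a strict filter drops real bacterial variants with ambiguous calls, and those sites then pass as unchanged.

Your red-only group could likewise hide silenced boutons, bringing the survival curves together, so overlap wouldn't justify that claim.

The toxin cleaves VAMP2 even at very low expression, and many terminals without detectable GFP can be affected, whatever cutoff you choose. Give sister cultures a matched GFP-only virus on the same day, at equally sparse labelling. Track green boutons in both conditions, and compare loss rates per coverslip within each preparation.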